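In cultured human cells with nocodazole ministacks, RUSH cargo fluorescence can appear to stall at the trans-Golgi yet reach the trans-Golgi network (TGN) later, so a short chase can misleadingly suggest bypass.

A centre of mass or unresolved peak cannot distinguish one intermediate pool from two flanking pools. Without nocodazole, cargo can occupy both the first cis cisterna and the TGN 25–40 minutes after release. Continued arrival from the ER may sustain the cis pool, and averaging of the two pools may explain the plateau. Alternatively, much ministack cargo may leave from the trans cisterna, with only a slower remainder reaching the TGN.

Late overlap with the TGN marker TGN46 holds for basolateral, apical and lysosomal membrane cargoes in HeLa-M ministacks. It shouldn't be assumed for other cell types or TGN markers, but later time points are cheap, so add them by default.

1. Extend the chase to 60 minutes at 37 °C to catch late movement. Scale positions from GM130 (0) to TGN46 (1), with GalT marking the trans-Golgi. Late images show only the cargo that remains.

2. If your conclusion depends on the route, perform immuno-electron microscopy (immuno-EM) at 25 and 40 minutes. On 50-nm cryosections, label cargo with 10 nm gold and GM130 with 5 nm gold. Count gold in each cisterna and the morphologically identified TGN across more than 15 stacks. This takes more work and does not identify budding sites, but can reveal TGN pools that fluorescence peaks miss.

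3. For soluble cargo with a furin site, one workable addition is to release it after 30 minutes in serum-free medium with 50 µg/ml cycloheximide. Immunoblot lysate and TCA-precipitated medium over time. Cleaved secreted protein supports TGN passage for that cargo, although furin also occurs beyond the TGN.

Results differ between labs, so check your own cells. Fix at 25, 40, 60 and 90 minutes after release with cycloheximide, measuring cargo position and remaining ER and Golgi intensity. Look for cargo passing GalT while Golgi signal is still substantial.

A short time course is enough to show cis-to-trans movement, and a peak fairly locates protein known to occupy one narrow compartment. Measuring total secretion or surface delivery does not require knowing the exit compartment.

If substantial cargo passes GalT, keep the longer chase and do not infer bypass. If it stays at GalT after the ER and cis pools drain, test for trans-Golgi exit by immuno-EM under matched conditions. If the ER never drains, or only a faint remnant reaches TGN46, report the route as unresolved.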